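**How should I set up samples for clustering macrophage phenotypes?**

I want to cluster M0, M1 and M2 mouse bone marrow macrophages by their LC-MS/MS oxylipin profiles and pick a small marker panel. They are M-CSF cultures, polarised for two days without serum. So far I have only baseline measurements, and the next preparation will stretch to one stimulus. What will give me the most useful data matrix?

Oxylipins are largely made on demand, so your matrix records what the trigger elicits. In these cells, ionophore A23187 (2.5 µM, 15 minutes) can elicit so little that you cluster nondetects. For stronger COX and 5-, 12- and 15-LOX signals, give 1% v/v sterile-filtered *Staphylococcus aureus*-conditioned medium in PBS with 1 mM calcium chloride, allowing 3 hours at 37 °C. Reports from different labs disagree, so before selecting markers, check that each phenotype stays viable and that each product class rises above its uninoculated-broth control.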